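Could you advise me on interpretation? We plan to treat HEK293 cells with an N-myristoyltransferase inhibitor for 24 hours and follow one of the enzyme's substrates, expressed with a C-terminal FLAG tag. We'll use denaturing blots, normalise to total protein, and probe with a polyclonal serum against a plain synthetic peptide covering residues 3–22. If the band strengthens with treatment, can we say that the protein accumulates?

Your treatment changes the target's chemical form, and you are measuring its amount with a single, narrowly directed reagent. When a detector favours one form, conversion looks like a gain or loss of material. Brain sections that are blank with a sensitive metal stain often prove to contain metal by mass spectrometry, probably because the stain develops only certain inorganic deposits.

Your untreated cells should hold mostly myristoylated protein, and your treated cells more of the unmodified kind. If the serum prefers the latter, the band will strengthen even at constant abundance, and you would report accumulation that never occurred.

A serum like yours can nearly miss the myristoylated form on a denaturing blot, although Gly2 isn't in its peptide. This comes from a single antiserum, for reasons still untested, so check your own. Prepare a Gly2-to-alanine standard and a fully myristoylated one, confirming the lipid's extra 210 Da by intact mass. Probe dilutions of each with serum and anti-FLAG, staying in the linear range. A lower serum-to-FLAG ratio for the modified standard would point to masking. Claim accumulation only if the FLAG signal rises with treatment too.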